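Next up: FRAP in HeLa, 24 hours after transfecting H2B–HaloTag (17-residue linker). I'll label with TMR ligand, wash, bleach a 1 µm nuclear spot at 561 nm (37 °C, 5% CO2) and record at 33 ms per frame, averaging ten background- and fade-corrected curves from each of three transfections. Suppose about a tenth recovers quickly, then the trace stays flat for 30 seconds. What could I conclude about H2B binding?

About 90% of the tagged H2B is stably bound on this timescale, as expected for incorporation into nucleosomes. The fast tenth is free or transiently bound protein.

Free protein of this size would refill a 1 µm spot in well under a second, so the lasting deficit means that bleached molecules are staying in place. Fading during imaging could disguise a slow rise, but the curves are already corrected for it. A residence time of a minute would restore roughly 40% of the deficit within 30 seconds, which would be obvious. The bound pool therefore stays for at least several minutes, and measuring how long would take much longer recordings.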